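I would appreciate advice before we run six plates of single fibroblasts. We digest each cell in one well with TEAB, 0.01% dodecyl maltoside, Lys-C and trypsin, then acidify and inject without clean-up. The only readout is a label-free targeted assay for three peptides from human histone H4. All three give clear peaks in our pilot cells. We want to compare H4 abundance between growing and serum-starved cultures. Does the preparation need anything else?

Your preparation can stay as it is. A mix without reductant becomes a problem when the measurement depends on cysteine peptides, as broad proteome profiling does. Those peptides can remain in disulfides or oxidize and so escape identification. In that setting, I would add dithiothreitol to the mix, let acidification preserve the thiols, and search with unmodified cysteine. Reports on that approach are mixed, so check it against untreated wells if you ever broaden the assay.

Human histone H4, however, contains no cysteine. It has no disulfides to open and no cysteine peptides to recover, so neither reduction nor alkylation addresses a loss in your measurement.

Go ahead with both proteases and your current low detergent level. Prevent evaporation, keep digestion times equal, and hold the acidified plates cold. Distribute growing and starved cells across all six plates, include cell-free blanks, and randomize the injections. Confirm that the three peptides track one another and lie within the assay's linear range, then compare their peak areas between conditions as planned.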